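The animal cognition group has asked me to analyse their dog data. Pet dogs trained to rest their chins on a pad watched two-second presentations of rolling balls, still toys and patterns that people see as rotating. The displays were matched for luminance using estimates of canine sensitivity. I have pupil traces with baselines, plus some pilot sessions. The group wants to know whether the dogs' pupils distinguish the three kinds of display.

Waiting out the light reflex could cost me the answer. In people, categories can diverge within half a second, and illusions may cause a passing constriction that late averages miss. So I'll score mean change from baseline across both seconds and compare early fitted slopes within each dog. The human window, around 400-650 ms, is itself tentative, so the pilots will set mine. I'll also request non-illusory versions with matching luminance, shapes and contrast to test simpler explanations. A dip alone won't tell me that a dog sees rotation.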